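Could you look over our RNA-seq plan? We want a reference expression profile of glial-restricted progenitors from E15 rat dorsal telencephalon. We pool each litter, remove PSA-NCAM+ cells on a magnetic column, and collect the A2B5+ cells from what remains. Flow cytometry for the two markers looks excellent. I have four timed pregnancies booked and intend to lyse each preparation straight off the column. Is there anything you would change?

What stands out is that your tissue is dorsal telencephalon, where postmitotic neurons are also A2B5+/PSA-NCAM−. Expect them to make up nearly four fifths of your eluate. Your flow panel counts them as progenitors, and a second column would keep them, so immediate lysis would give you a largely neuronal profile.

Add a week of selective culture. The neurons attach weakly and survive poorly under conditions in which the progenitors expand.

1. Sort as planned and stain an aliquot for βIII-tubulin. Multiply your total cell count by the negative fraction to estimate the true progenitor yield.
2. Seed the rest on fibronectin/laminin at 37°C in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF. Serum would induce astrocytes, and replacing bFGF with PDGF-AA would preserve neurons while losing progenitors.
3. Grow for about seven days with two passages, discarding unattached cells.
4. Repeat the stain on a sister culture. Finding no positives among 300 cells puts neurons below about 1% with 95% confidence. If some remain, consider a further passage.
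5. Confirm that the cells express A2B5, nestin and Sox2 and lack Olig2, PDGFRα, NG2, O4, CD44 and GFAP.
6. Rinse and lyse, matching days in culture and passage number across all four litters.
7. Since the markers cannot exclude stem cells, differentiate parallel wells for six days. PDGF-AA at 1 ng/mL with T3 and T4 at about 45–50 nM each should give GalC+ oligodendrocytes, and 2% fetal bovine serum should give GFAP+ astrocytes. NT-3 at 10 ng/mL with 100 nM retinoic acid should give neurons only in unsorted controls.

The evidence for this protocol is limited, so keep those checks. Call your reference culture-expanded, because transcriptome stability is untested. For an in vivo profile, pilot single-cell sequencing or RNA-compatible fixation followed by sorting for βIII-tubulin-negative cells.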